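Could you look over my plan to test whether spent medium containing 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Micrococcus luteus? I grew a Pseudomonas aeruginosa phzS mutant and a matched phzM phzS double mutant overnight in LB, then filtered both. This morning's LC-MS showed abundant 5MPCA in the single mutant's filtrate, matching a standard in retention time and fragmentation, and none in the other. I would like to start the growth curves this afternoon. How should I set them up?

Your filtrate is suitable, so go ahead with an ordinary dilution assay.

Trouble arises when someone infers 5MPCA content from the phzS genotype alone. Such mutants can yield almost none, and the remedy is an E. coli producer carrying phzA-G, phzM and a late-frameshifted phzS. Experience differs among laboratories, which is why each source needs checking. You have already identified the compound in the very batch you will use, so changing hosts is unnecessary.

Make twofold dilutions beginning with neat filtrate, and dilute the double-mutant filtrate identically to account for nutrient depletion and other secretions. Add dithiothreitol to 5 mM in both series immediately before use, as reduction strengthens activity. Include a titration of dithiothreitol alone to see what M. luteus tolerates. Inoculate evenly, aerate well and follow optical density.

Inhibition beyond the control supports an effect of 5MPCA together with the red derivatives it forms spontaneously. When you grow replicate batches, confirm the peak at m/z 239.0815 in each.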